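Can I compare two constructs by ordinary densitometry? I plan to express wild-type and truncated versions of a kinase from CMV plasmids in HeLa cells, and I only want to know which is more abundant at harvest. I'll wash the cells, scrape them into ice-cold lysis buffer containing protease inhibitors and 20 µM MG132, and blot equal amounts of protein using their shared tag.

Yes. MG132 can confuse a blot when living cells are cultured with it. In chicken LMH cells, a day at 50 µM reduces CMV-driven serum amyloid A mRNA and depletes the protein, so degradation experiments need a transgene mRNA measurement.

Your MG132 is in the lysis buffer, however. It arrives as the cells are broken open, too late to change how much kinase they made, and it gives you no reason to add RT-qPCR. Extract both samples identically, keep the signal within the linear range and compare the bands as planned.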